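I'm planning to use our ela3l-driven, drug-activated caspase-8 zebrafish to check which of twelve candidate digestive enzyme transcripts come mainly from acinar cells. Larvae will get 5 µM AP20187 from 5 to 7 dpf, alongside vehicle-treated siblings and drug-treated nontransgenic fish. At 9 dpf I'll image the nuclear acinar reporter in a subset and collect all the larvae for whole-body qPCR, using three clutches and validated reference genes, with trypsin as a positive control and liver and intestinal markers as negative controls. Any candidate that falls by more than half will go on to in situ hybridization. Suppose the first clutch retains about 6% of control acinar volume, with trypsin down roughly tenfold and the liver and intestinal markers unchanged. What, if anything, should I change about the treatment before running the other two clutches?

With 6% of acinar volume left and trypsin down about tenfold, two different measurements agree that you have removed roughly nine tenths of the acinar contribution. A transcript made only in those cells should fall about as far as trypsin, and one that is 70% acinar should fall by about 63%. Your cutoff would catch anything more than about 56% acinar. Perfect ablation would move that boundary only to 50%, a gain probably smaller than the variation between your qPCR replicates.

The remaining cells could be survivors, or new ones formed in the two days after washout, and they might express a somewhat different mix of enzymes from mature cells. Still, to hide a purely acinar transcript they would have to make about eight times as much of it per unit volume. That seems unlikely, and trypsin shows nothing close to it. The remnant would matter much more if you were tracing the source of regeneration or claiming that a transcript is exclusively acinar.

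Ablated larvae may also digest food less well than their siblings, or respond to the dying tissue, and either could lower transcripts in other organs. Unchanged liver and intestinal markers argue against general wasting, developmental delay or bystander damage. An individual gut enzyme could still respond to poorer digestion, but your in situs should reveal where it is really expressed. Effects of AP20187 itself are covered by the treated nontransgenic fish, and validated reference genes make a normalization artefact unlikely.

Raising the dose or extending treatment to 9 dpf would therefore buy very little. It could add stress, leave more freshly dying cells at collection, and make the second and third clutches a different experiment from the first, so that you no longer had three replicates.

I would change nothing. Run the other two clutches at 5 µM from 5 to 7 dpf and collect at 9 dpf as planned. On those numbers, I'm confident the ablation is deep enough to choose candidates for in situ hybridization.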